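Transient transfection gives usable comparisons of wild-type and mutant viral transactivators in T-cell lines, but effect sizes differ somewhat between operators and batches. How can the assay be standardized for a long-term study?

Run wild type, empty vector and a known defective mutant in every experiment, and express each mutant as a percentage of that day's wild type. Modest variation is normal, and this absorbs much of it. Then fix the main variables:

1. Bank one large batch of mycoplasma-free cells. Use each thaw for four to six weeks, splitting the day before transfection and harvesting at 0.5 to 0.8 million cells/ml.
2. Prepare endotoxin-free plasmids in parallel, verify and aliquot them. Confirm key differences with a second preparation.
3. Titrate the expression plasmid and choose a dose below saturation, since excess can hide partial defects. Keep total DNA constant.
4. Use master mixes and one written protocol specifying cell number, transfection settings, time in buffer and harvest time.
5. Include a normalization reporter, but watch its raw counts because viral transactivators can affect control promoters. Check mutant protein levels by western blot.
6. Run triplicates on at least three separate days, and analyze log-transformed values with day as a blocking factor.

Set acceptance limits from the controls in your first ten or so runs, and overlap old and new serum or reagent lots. If operators still differ, have them transfect the same cells and DNA side by side to find the step responsible. I'd only move to an integrated reporter line if the remaining variation obscures differences you care about.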